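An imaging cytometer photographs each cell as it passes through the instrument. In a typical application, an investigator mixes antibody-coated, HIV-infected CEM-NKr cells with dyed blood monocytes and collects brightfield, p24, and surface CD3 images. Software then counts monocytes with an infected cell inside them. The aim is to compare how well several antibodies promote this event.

Each such image arises when a monocyte grips antibody on a target, spreads its membrane around the cell, and seals it in. The count therefore depends on the target as well as the antibody. CEM-NKr cells, being larger than monocytes, may never be enclosed, and better optics cannot recover an event that did not occur.

The default target should instead be the smaller primary CD4+ T cell. Activated cultures in which 10–40% of viable cells contain p24 are sufficient. Expose 30,000 cells to antibody for 30 minutes at 37°C, starting at 0.05–1 µg/mL, and culture them with 90,000 dyed monocytes for three hours. Stain CD3 before fixation and p24 after permeabilization. Set the p24 threshold from a sample lacking antibody, and use the images to separate enclosed cells from attached cells and specks of ingested material. Specific uptake is the percentage of positive monocytes with test antibody less that with an irrelevant antibody of the same isotype.

The role of size remains an inference, and laboratories disagree about the line. Anyone wishing to retain it should first image it alongside primary targets.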